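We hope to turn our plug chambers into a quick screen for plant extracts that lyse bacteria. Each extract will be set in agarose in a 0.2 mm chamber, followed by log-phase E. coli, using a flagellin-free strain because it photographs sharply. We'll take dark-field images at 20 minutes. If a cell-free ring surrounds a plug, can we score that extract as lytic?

Reading absence as destruction assumes that something was there to be destroyed. Close to a pre-existing surface, that is doubtful for anything delivered only by flow. A sheath of liquid can remain unexchanged, and micron-sized objects need something like hours to diffuse across even a twentieth of a millimetre.

Your strain has no other way of approaching the agarose. A ring could simply mark where cells never arrived, so inactive extracts would be scored as hits.

The ring alone would not establish lysis. Non-swimming E. coli can leave a vacant band beside a plug, with normal density beyond it, probably because of that unexchanged liquid. Load your strain around an extract-free plug and look immediately. A loading gap should already be present, and inert cell-sized beads should show it too, while swimmers should enter it.

For the screen, use swimming cells, with buffer-only plugs as the baseline. Compare about four plugs per condition at matched times, measuring from the gel itself. Because swimmers can also be repelled, confirm any clearing by watching for lysis in cells mixed directly with that extract.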